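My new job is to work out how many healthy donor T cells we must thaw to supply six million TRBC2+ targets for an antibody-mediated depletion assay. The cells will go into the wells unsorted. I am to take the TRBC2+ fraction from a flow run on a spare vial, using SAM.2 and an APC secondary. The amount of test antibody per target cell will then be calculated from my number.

The number of αβ T cells I need is six million divided by the TRBC2+ fraction. If the true fraction were 0.60 and I measured 0.40, I would plate fifteen million instead of ten, and each target would get a third less antibody than intended.

That could happen, because indirect SAM.2 scores fewer positives than JX1.1. Dividing by single-positive cells would still leave bias. Labs get differing results, so I should test our reagent.

I'll stain several healthy donors for both TRBC2 and TRBC1, making sure that nothing dims JOVI.1, the TRBC1 antibody, and that no secondary binds the wrong primary. Live, single CD3+TCRγδ− cells should form two clear groups, with few staining for both chains or neither. Many unstained cells beside a crisp TRBC1 group would send me to compare clones.

Failing a validated stain, these healthy cells allow an estimate from the TRBC1-negative fraction, marked as inferred, provided there are two clean peaks. Otherwise, I'll size the thaw from the validated TRBC2+ count over all αβ cells.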